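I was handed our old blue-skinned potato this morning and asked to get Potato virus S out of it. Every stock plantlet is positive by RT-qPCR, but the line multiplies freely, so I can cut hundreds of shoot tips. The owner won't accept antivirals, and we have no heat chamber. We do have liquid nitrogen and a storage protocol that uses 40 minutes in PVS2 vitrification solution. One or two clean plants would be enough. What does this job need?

Our storage timing is meant to keep cells alive, probably including infected ones beside the meristem. I could shorten it, but that costs shoots without clearing this virus, as does moderate overexposure. I need to lengthen it until only about 3–5% of frozen tips regrow. I still have to freeze them, since PVS2 alone won't do it.

I'll preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16, then pilot 120, 135 and 150 minutes in PVS2 at 22°C. They get an hour on foil in liquid nitrogen, thawing in 1.2 M sucrose prewarmed to 40°C, and 20 minutes there at room temperature. After a night on 0.6 M sucrose, they go onto recovery medium, dark for the first week. I'll count only organized shoots.

If one tip in 60 yields a clean plant, a 95% chance takes ln(0.05)/ln(1−1/60), or about 180 tips. The evidence is thin, so I'll cut 300, test every regenerant by RT-qPCR at three months, and retest negatives after three greenhouse months.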